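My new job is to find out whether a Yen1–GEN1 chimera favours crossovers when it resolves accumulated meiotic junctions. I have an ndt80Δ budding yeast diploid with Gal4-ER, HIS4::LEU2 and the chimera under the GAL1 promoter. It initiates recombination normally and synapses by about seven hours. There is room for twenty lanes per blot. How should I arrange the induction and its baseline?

I want the fate of one batch of molecules, but the blot will pool that batch with everything that enters the pathway later. An untreated control accounts for latecomers only when they meet the same fate in both samples. An enzyme that can act on them breaks that condition.

There will be latecomers, since double-strand breaks continue in an ndt80Δ arrest. Left alone, many end as noncrossovers, and the chimera would probably cut some before they got there. Against an uninduced flask, then, even an evenhanded enzyme could seem to make only crossovers. Simply comparing before and after wouldn't rescue me, as that would credit the chimera with the cells' own noncrossovers.

The baseline has to be made still, after normal junction formation and before induction. I'll cross in REC104-FRB and the anchor-away alleles so that I can turn breakage off. When Zip1 staining shows 80–85% full synapsis, half the culture gets 1 µg/mL rapamycin and half gets vehicle. About an hour later, with the interval confirmed in a pilot, I'll sample and divide each again for 4 µM β-estradiol or vehicle, collecting through twelve hours. Provided that junctions and products stay flat with rapamycin alone, I'll take the doubly treated flask and divide its rise in crossovers since induction by its rise in noncrossovers.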